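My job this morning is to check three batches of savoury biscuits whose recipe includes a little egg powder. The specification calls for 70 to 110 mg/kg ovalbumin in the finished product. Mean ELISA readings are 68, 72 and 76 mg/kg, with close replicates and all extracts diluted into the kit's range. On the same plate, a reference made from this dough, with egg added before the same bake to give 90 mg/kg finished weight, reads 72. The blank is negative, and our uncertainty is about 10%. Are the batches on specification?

Before using one recovery factor, I want to know whether it was measured at the level I'm judging. Trouble comes when a reference near 100 mg/kg is used to correct a baked sample containing only a few mg/kg. Recovery down there can be roughly half as large, so the corrected answer comes out much too low.

That gap doesn't exist today. My reference contains 90 mg/kg, in the middle of the specification, and all three batches read within about 6% of it. They also share its dough and bake. Its recovery is the right one to use, and baking a set of trace references would add nothing to this decision.

Recovery is 72/90, or 0.80. Dividing each reading by 0.80 gives 85, 90 and 95 mg/kg. Allowing 10% either way, the lowest could be about 77 and the highest about 105, both still inside 70 to 110.

I'll report all three batches as on specification and enter the raw readings, the factor and the reference concentration beside the corrected values.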